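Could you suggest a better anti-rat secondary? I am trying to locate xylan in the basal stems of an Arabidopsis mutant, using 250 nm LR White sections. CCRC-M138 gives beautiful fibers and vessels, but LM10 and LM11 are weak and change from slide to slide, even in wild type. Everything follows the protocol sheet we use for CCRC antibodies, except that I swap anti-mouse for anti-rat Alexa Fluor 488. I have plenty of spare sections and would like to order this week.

Buying another secondary is the natural response, but it will not help if your buffer is responsible. Check your sheet for 500 mM NaCl, which informal experience suggests can weaken LM labeling while CCRC antibodies stay bright. If it is there, run LM10 and LM11 on neighboring sections, using 100 mM NaCl for all washes and secondary dilution in one set and 500 mM in the other. Match everything else, including exposure, and give each set wild-type and no-primary controls. If low salt restores specific labeling, redo both genotypes that way. If wild type stays weak in both, investigate the antibodies.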